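When does a cell belong to a tissue? Deliver a reporter to the top of a cultured epithelial sheet, and the few cells that light up may be strays resting on it. Flow cytometry counts them as members, exaggerating delivery, whereas a side view reveals them. Any measurement that pools a structure with its surroundings risks this mistake.

**Exercise**

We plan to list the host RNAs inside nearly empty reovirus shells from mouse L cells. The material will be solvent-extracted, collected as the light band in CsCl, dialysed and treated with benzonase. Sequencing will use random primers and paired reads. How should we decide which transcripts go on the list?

**Solution**

Sequencing reads a whole fraction, so whatever accompanies the particles gets credited to their interior. The shells correspond to the sheet, and cellular material of the same density to the strays. Because the shells hold so little, the strays could supply most of the list.

Sequencing offers no side view, so the background must be measured separately. Cellular RNA, including rRNA, can survive extraction, CsCl and benzonase with no capsid present.

Process equal numbers of mock-treated cells in parallel, ideally three times. Collect their gradients at the light band's position, even if nothing shows, then digest and sequence identically. Start by listing adequately counted transcripts enriched at least eightfold over this mock, with adjusted p below 0.01, as candidates. Report the others as indistinguishable from background.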